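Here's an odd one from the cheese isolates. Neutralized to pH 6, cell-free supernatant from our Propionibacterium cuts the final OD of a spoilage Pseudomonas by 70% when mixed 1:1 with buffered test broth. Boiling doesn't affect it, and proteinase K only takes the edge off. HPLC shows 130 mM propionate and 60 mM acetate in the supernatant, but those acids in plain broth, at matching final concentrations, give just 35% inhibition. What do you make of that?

My best bet is that the acids are doing most of the work and your control understates their effect. At pH 6, only about 5 to 7% is in the active, undissociated form, and a drop of 0.3 units nearly doubles that. Plain broth may also drift alkaline as Pseudomonas grows, relieving the inhibition. And strong buffer that is harmless alone can itself increase acid inhibition, possibly through ionic strength, though that may not hold for your isolate. Test the acids with no buffer, 10 mM and your usual final concentration, each against acid-free broth at the same buffer level. Adjust each complete mixture to pH 6.0, and measure again at the end. If inhibition rises with buffer at similar final pH, the buffer is contributing, so use the weakest that holds pH within 0.2 to 0.3 units throughout.

Next comes the spent medium itself, which dilutes your nutrients and brings extra salt, perhaps with residual lactate and succinate. Check the HPLC trace for those two. A better control is uninoculated Propionibacterium medium matched for all the measured acids and approximate ionic strength (equal sodium doesn't ensure that), mixed 1:1 with test broth. Making both mixtures with double-strength broth, without doubling the buffer, should take care of depletion.

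A second inhibitor is possible, but I'd put it third. Heat stability and little protease sensitivity would fit a small metabolite such as phenyllactic acid, acting together with propionate. A classical bacteriocin is less likely against a Gram-negative. The slight proteinase K effect could simply be digestion releasing nutrients, so include a heat-inactivated enzyme control and enzyme-treated medium.

To sort these out in one plate, run twofold dilutions of supernatant, matched medium and your original acid control, with acid-free medium at the same buffer level as the reference. Do it at pH 6 and 7, using three independent supernatants, and record full curves, since final OD can confuse delayed growth with lower yield. If the matched medium closes the gap, you have your explanation. If extra inhibition persists, especially at pH 7 where the acids are much weaker, it is worth chasing.

In that case, pass the supernatant through a rinsed 3 kDa filter and a C18 cartridge, evaporate any solvent, and test the fractions against a constant background of the acids so you don't miss synergy. Take any active fraction to LC-MS alongside a medium blank.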